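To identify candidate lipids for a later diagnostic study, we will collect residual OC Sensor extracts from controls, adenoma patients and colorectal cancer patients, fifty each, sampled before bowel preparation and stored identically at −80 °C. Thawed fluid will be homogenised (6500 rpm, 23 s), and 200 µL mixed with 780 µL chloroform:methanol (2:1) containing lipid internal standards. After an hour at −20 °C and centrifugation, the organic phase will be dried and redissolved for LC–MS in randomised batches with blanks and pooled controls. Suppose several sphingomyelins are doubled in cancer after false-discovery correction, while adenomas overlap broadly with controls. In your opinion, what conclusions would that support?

Let's start with whether leftover kit fluid can be extracted consistently. Our 200 µL of aqueous sample meets 520 µL of chloroform and 260 µL of methanol, giving the standard Folch proportions of 8:4:3, which recover sphingomyelins well. The kit buffer is common to all groups, and the internal standards track extraction losses and much of the ion suppression. The probe does collect a variable amount of stool, but random scatter would mostly hide differences. To invent our result, sampling or recovery would need a twofold bias tied to diagnosis. With identical storage and randomised batches that is unlikely, and a difference in stool loading should shift many lipid classes together, which we can check.

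Then we ask where the sphingomyelin comes from. Cancers bleed, and red cells and plasma both contain it. As a rough estimate, blood carries a few micrograms of sphingomyelin per milligram of haemoglobin, so 100 µg of haemoglobin per gram of stool brings only a few tenths of a microgram per gram. Heavy bleeding could contribute appreciably, and shed tumour or inflammatory cells could too. Any of these would still give a real association, but a marker that merely tracks blood would add little to the existing test. We should therefore compare the lipids with each tube's haemoglobin reading.

We can conclude that these sphingomyelins are about twice as abundant in extracts from cancer patients and are reasonable candidates for the later diagnostic study. The adenoma overlap suggests little promise for detecting adenomas, without excluding small shifts or changes in advanced lesions. We haven't established tumour origin, a causal role or accuracy in individuals. The next study should test the named species in an independent screening population and ask whether they improve on faecal haemoglobin alone.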